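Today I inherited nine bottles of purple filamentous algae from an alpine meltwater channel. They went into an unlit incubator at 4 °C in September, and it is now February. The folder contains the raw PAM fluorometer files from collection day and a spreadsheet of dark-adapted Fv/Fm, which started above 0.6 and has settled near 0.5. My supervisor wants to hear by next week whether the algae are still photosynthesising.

I am tempted to say yes, since 0.5 would be unremarkable in an active field population. But the ratio only tells me about the potential efficiency of whatever photosystem II is left fluorescing. After this much darkness, I could get that number from cells that sustain no measurable electron flow. I need a rapid light curve from each bottle.

I will first keep every sample dark for ten minutes and take Fv/Fm = (Fm − Fo)/Fm. The same sample then gets nine rising light levels, each lasting 20 seconds. The top level must saturate fresh material, which for heavily pigmented cells may mean about 3,500 µmol photons m⁻² s⁻¹.

At each irradiance E, I will work out Y = (Fm′ − F)/Fm′ and then relative electron transport, rETR = 0.5 × Y × E. The factor of 0.5 assumes an even split of light between the photosystems.

If I see a response, I can fit rETR = E/(aE² + bE + c) and take rETRmax = 1/(b + 2√(ac)). I must search the September files for curves to compare it with. If I see nothing, I will run a filtered blank and some actively growing algae to rule out an instrument fault, and then log transport as undetectable.

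I also want microscope counts of pigmented and unpigmented cells, with notes on collapse and chytrid fungi. Purple filaments will not overrule a flat curve, because pigment can outlast transport.

Only bottles with measurable transport get called active. I cannot call the others dead without moving them to favourable conditions and repeating the curves for at least a week. Nor do I know how common this mismatch is in these algae, so I should not assume the outcome. If my supervisor asks before the curves are done, I will say that variable fluorescence persists and activity is untested.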